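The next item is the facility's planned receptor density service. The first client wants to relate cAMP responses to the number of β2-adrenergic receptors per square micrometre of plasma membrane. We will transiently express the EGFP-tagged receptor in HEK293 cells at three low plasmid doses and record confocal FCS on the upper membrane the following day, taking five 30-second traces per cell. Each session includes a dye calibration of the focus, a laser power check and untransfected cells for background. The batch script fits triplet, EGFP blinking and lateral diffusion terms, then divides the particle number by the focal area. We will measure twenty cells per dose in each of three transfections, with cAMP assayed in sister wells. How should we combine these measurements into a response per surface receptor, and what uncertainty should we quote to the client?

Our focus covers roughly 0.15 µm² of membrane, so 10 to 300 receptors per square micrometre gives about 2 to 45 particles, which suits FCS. Are all those particles in the plasma membrane? The focus is about two micrometres deep, so it also includes tagged receptor inside the cell, and our script has no term for that. We could not predict its timescale, but the few measurements available suggest that the internal pool can decay near one millisecond, where a blinking term absorbs it. We would then risk counting it as surface receptor.

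We should first double the pinhole on a few cells, since diffusion times should lengthen while blinking barely changes. If the millisecond decay slows, we will refit with microsecond photophysics, fast 3D diffusion and slow 2D diffusion, taking density from the slow share alone.

Because sister wells average all cells, we will use those densities to calibrate images of random fields. For each transfection, we will fit cAMP above untransfected controls against mean surface density over the linear range. The client gets the mean of three slopes, plus or minus 4.3 standard errors, with focal-area and brightness uncertainties stated separately.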